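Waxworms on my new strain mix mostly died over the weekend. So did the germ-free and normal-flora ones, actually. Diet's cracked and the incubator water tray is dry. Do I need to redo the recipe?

Probably not. The cracked diet and empty tray point to drying out, and since the germ-free and normal-flora larvae died too, there is no reason to blame your strain mix. This run just can't tell you whether it works.

Check for overheating as well, because waxworms tolerate fairly dry air, and a temperature spike would both empty the tray and kill them. Look at the weekend log if there is one. Otherwise, refill the tray and run the incubator for two or three days with an independent temperature and humidity logger beside a weighed cup of fresh diet. Aim for about 28 to 30 °C and 60 to 70% relative humidity. If the temperature overshoots, use another incubator until it's fixed. If it holds but the diet still dries, use a larger reservoir and move the cups away from the fan, or into a ventilated box with its own sterile water.

I'd only suspect the diet if it cracks at the right humidity or the controls die again under good conditions. In that case, compare it with a batch that has worked before, and check the glycerol and honey amounts and any water lost during sterilisation.

Restart all three groups with new larvae and fresh diet made to the same recipe. Leave the survivors out, since they're a stressed and selected lot, and get eggs going now, as the germ-free group will take longest to replace. Top up the tray every Friday.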